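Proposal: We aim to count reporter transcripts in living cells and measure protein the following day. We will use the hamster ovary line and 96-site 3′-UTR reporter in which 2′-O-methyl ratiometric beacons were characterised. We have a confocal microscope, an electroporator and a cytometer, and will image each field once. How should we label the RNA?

Review: Cumulative photobleaching is the obvious worry, but one stack per field leaves little opportunity for it.

Any live label does have to touch a functioning transcript, and interventions made for measurement can shift the answer, as electrical pacing can hide differences between cultured heart cells. For beacons to do so takes a susceptible cell line. In human fibrosarcoma cells, 1.6 µM or more raises this reporter's mRNA and protein, probably by stabilisation, which is why they need the lowest plateau dose and a separate expression test. Your hamster line, however, shows no increase across the tested range.

Use ordinary beacon loading. Electroporate at about 0.4 µM, comfortably above the 0.1 µM that works in these cells, and count spots in three dimensions between 30 minutes and five hours later. Measure protein the next day as planned, without additional controls for inflation.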